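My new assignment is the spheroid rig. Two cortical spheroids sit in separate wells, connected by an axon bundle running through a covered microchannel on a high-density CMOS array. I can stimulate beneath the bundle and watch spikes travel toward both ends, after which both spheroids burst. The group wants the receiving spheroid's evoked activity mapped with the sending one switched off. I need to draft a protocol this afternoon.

What has to keep working once the sender is off? The bundle does, because that is where I stimulate. My reflex would be tetrodotoxin, but it could travel along the crowded channel despite an opposing flow and wipe out most responses. The receiver would go on bursting spontaneously, and I would wrongly conclude that the connection was feeble.

I will disable the sender's glutamate synapses instead, beginning with CPP and CNQX at 50 µM apiece. Axons exposed to these still conduct.

My running order will be baseline, sham exchange, then antagonists, with 20 minutes discarded after each handling step and the receiver's fluid kept 2 mm higher. At each stage I will map spikes 10–300 ms after the pulse. I want sender bursts gone and the receiver's response retained, allowing for some directly evoked antidromic spikes.

The supporting evidence comes from flat cultures in a single design, so spheroids need checking. Fortunately, this array lets me follow the volley. If it arrives intact but the response shrinks, I will suspect antagonist in the receiving well.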